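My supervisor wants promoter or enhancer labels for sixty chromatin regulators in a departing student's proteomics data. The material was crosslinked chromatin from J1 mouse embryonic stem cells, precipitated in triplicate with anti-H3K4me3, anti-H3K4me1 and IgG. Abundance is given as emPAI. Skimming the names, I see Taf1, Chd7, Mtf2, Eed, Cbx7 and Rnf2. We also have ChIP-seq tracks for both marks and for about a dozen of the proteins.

Four of those names need attention before I look at any numbers. Mtf2 and Eed belong to PRC2, and Cbx7 and Rnf2 to PRC1. I am tagging them as unreliable now, along with every other subunit of either complex.

My reasoning is that the antibody collects fragments and knows nothing about the nearest gene. Taf1 sits at active start sites loaded with H3K4me3, so comparing the pulldowns should place it correctly. Mtf2 is also a promoter protein, but it covers wide stretches around barely active genes, where both marks are sparse. Its two scores will probably be close, with H3K4me1 slightly ahead, and the usual comparison would call it an enhancer binder. PRC1 might tip either way. Triplicates won't rescue me, because they measure that same chromatin three times.

The order of work is as follows.

1. I take mean emPAI and require at least five times the IgG value.
2. I pencil in promoter for higher H3K4me3 and enhancer for higher H3K4me1, keeping the H3K4me3/H3K4me1 ratio visible.
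3. I annotate tagged enhancer calls as possibly reflecting repressed promoters. Untagged near ties stay ambiguous, with no claim of dual binding.
4. I bin the dozen ChIP-seq tracks and correlate each with the two marks. I also browse entire domains and several kilobases beyond, since summits alone would hide most of what was pulled down.
5. I define a near tie from the margins of the mistaken calls, then report accuracy per class, including and excluding Polycomb. With so few tracks and no established threshold, this will be tentative.

If the student also ran H3K27ac, I can add emPAI(H3K27ac) / max[emPAI(H3K4me3), emPAI(H3K4me1)] as a rough activity ranking for proteins at about 0.1 emPAI or above. Low activity plus a near tie would be compatible with repressed promoters, but no more than that.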